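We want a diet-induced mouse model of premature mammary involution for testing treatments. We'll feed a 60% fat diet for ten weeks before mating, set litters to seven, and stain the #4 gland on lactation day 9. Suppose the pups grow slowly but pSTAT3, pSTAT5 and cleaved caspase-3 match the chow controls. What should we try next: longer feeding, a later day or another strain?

Best answer. All three options change the experiment while keeping the same narrow view of it. When an overall deficit is real and the one component you tested seems fine, the fault may be in a component you haven't tested, provided they can fail separately.

Slow growth reports on ten glands, and your stain reports on one position. You could discard a working model because its involution was somewhere else.

Mammary pairs do regress separately. Thoracic #3 can be shrunken and involuting while that dam's #4 markers are normal. Why is unknown, and the evidence is from one mutant line, so a fatty diet may or may not do it.

Keep the conditions and examine #3, ideally by collecting it alongside #4 from the first cohort. Photograph all five pairs, note suckled teats, and run the same panel plus alveolar counts on both positions, each against its own chow control. If #3 is depleted, check that it wasn't abandoned, and examine it in virgin and late-pregnant females to distinguish regression from poor development. Change the model only after seeing both positions.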